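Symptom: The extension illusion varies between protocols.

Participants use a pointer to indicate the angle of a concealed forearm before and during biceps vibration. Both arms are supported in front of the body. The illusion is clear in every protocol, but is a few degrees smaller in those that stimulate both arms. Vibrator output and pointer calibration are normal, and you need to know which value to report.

These readings arise because vibration excites muscle spindles, making the biceps seem longer and the elbow straighter. When the forearms are parallel, the brain apparently also uses the difference between the arms' signals. Pointing to one arm therefore does not isolate it, and vibrating the other removes roughly 2–3°, or a fifth of the illusion. Report the protocols separately and confirm the cause as follows.

1. Control the other forearm's posture, which matters most. Test it both parallel and rotated about 90° outward at equal elevation, where little influence should remain.
2. In each posture, run its vibrator on and off, always vibrating the judged arm. Randomise at least three repeats of all four conditions.
3. Begin trials with a three-second flexor contraction of both arms at 30–50% effort, at the test angle, to standardise spindle history. Take a baseline judgement, apply 70–80 Hz at about 1 mm for 30 seconds, and take another with vibration still running.
4. Rest participants until baselines recover. Most of the illusion can persist half a minute after prolonged vibration ends.
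5. Using angles above horizontal, compute illusion = baseline − vibrated judgement. For each person and posture, compute reduction = one-arm illusion − two-arm illusion. Test the posture-by-vibration interaction with repeated measures, sizing the sample for 2° from pilot variability in the paired differences.
6. Have participants judge the other arm while it is vibrated in each posture. Similar illusions suggest that rotation has not weakened the stimulus.
7. Vibrate both parallel arms, take a judgement, then stop or continue the other vibrator for 30 seconds and judge again. Expect about 3° more extension after stopping than after continuing, which controls for drift.

The sizes rest on limited evidence from young men's right arms, the mechanism is inferred, and the necessary alignment is unknown. Check afresh for visible or moving arms, other muscles, or brief vibration.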